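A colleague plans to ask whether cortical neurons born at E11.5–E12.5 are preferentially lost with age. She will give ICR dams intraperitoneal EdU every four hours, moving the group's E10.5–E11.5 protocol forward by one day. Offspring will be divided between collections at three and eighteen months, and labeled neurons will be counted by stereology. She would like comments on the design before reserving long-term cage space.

The aging comparison is most at risk on the day of birth. The borrowed protocol lets a little over half of ICR pups become adults when used at E10.5–E11.5. That success does not carry forward: after frequent injections at E11.5–E12.5, probably with the same timing, nearly all pups are born dead or abandoned. Short gaps help catch dividing cells, but she could be left without animals for either age, and might not know until the dams deliver.

She should give four injections of 15 mg/kg each at six-hour intervals across E11.5–E12.5, taking noon on the day of the plug as E0.5. This cuts both total EdU and handling, and it produces offspring that reach adulthood. Its survival rate isn't established, so cage numbers should follow the actual count at weaning.

Both age groups should come from this one schedule, with littermates split between them, so that labeling is comparable. I recommend approving the project once the injection timetable has been replaced.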